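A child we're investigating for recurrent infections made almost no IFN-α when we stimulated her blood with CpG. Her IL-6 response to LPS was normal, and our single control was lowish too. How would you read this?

With the control also low, I'd suspect the assay and call this inconclusive. CpG can induce little interferon in whole blood even from healthy people, at least in short, citrated cultures. This varies between labs, so check your controls' blood and PBMCs side by side.

Normal IL-6 after LPS argues against MyD88 or IRAK4 deficiency, but doesn't test plasmacytoid dendritic cells (pDCs), which make the IFN-α.

Check the CpG class too, since class B induces little IFN-α. Next consider processing delays or freezing, then low pDC numbers from steroids or recent infection.

Repeat when she's well, using PBMCs isolated within four hours and two or three healthy controls. Stimulate for 20 hours with CpG-A (ODN 2216, 1 to 3 µM), include R848 separately, as it also induces interferon in whole blood, and count pDCs by flow.

If only she stays low, arrange immunodeficiency gene testing, including IRF7, UNC93B1 and GATA2, especially with severe viral infections. Meanwhile, continue the standard workup, including immunoglobulins, vaccine responses and lymphocyte subsets.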